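A flat optical density trace seems to say that nothing grew. But bacteria fed on dark wood extract can make the liquid paler as they make it cloudier, and the two changes can cancel. A bottle of sterile medium reveals none of this.

Materials scientists can be fooled when they follow crosslinking in silk and tissue gels by fluorescence. Their reagents reduce the tissue's natural glow, possibly by oxidising it, and so conceal new bonds. Both measurements rest on a background that won't hold still.

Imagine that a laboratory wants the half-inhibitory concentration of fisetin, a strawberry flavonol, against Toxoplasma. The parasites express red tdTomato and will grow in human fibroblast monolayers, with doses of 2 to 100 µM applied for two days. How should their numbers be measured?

Here too the treatment could alter the backdrop, and a detector would book that change to the target. Fisetin fluoresces, so the host cells, unlike the extract or the gel, might brighten. Parasites would appear to persist, and a useful lead could be dropped.

This is only a suspicion for Toxoplasma. With Leishmania in macrophages, however, sugar-free flavonols such as fisetin can mask tdTomato at tens of micromolar despite washing and blank subtraction, probably because cells retain them. The laboratory should get its potency figure by staining cultures and counting parasites in 200–500 cells each. Fluorescence should be reserved for doses at which treated, washed, uninfected cells prove no brighter than solvent controls.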